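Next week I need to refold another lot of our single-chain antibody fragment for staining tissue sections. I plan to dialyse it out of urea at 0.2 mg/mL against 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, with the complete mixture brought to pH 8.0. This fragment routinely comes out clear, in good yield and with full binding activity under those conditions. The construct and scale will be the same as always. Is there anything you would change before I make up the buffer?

I would change nothing. Arginine free base lifts dilute phosphate to around pH 10 or a little higher, and acidifying it again can cost a refolding protein its protection from aggregation. That deserves attention when you do not yet know how a protein behaves in the adjusted buffer. Your fragment already refolds well in exactly that buffer, which settles the matter. Dissolve all the components, bring the mixture to pH 8.0 as you normally do, and dialyse the full lot.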